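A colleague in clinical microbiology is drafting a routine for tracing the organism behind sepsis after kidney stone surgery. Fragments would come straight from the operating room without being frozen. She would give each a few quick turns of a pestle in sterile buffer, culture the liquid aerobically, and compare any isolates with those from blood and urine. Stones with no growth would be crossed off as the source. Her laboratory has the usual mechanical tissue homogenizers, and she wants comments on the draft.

The weak point is crossing off a stone after so little grinding. When kidney stones have been frozen and thawed, a brief hand grind fails to detect about one in four that are positive after bead beating. Yeast and both Gram-positive and Gram-negative bacteria are lost, sometimes from stones with heavy growth. Fresh fragments may suffer similar losses.

If one of her homogenizers takes bead tubes, she should use it. Each fragment goes into a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline and is beaten once for 15 seconds. She can then chill it, spin it briefly, and plate 10 µL of supernatant each on blood and MacConkey agar, alongside a buffer-only blank.

Even a few colonies deserve identification, and an isolate that differs from the urine organism is not automatically contamination. Beating can itself miss a member of a mixed culture, so failure to find the blood organism does not clear the stone.

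She should adopt beating if the equipment allows and delete the rule that excludes a stone after a negative quick grind.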